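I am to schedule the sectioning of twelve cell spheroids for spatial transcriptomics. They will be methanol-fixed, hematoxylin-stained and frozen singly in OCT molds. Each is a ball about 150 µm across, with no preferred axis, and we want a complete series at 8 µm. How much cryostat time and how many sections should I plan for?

These are thin specimens, hidden in blocks whose faces are all I can align. That makes me think of worm pieces, which can freeze aslant and need re-embedding on OCT cut flat on the chuck. If that applied, I would need extra time for every block.

But the trouble requires a long axis that must stay in the cutting plane. Over 5 mm of worm, less than 2° carries one end clear of the other. A ball has no such axis, and turning it leaves the same stack of circles.

I'll book our normal time for twelve blocks, mount them as molded, face them as usual and collect from the first stain, allowing about 18 sections each.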